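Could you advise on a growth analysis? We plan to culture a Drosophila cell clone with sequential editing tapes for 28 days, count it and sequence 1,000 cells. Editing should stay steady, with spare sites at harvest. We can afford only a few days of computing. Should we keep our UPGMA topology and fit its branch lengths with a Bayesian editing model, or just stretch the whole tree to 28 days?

Your first option fits a detailed model inside an approximate structure that it cannot amend. Under that restriction, estimates tend to twist to make the structure work. Brain scans decomposed into too few networks show something comparable, with extra connections appearing probably because separate signals have been forced together.

For you, the restriction is the topology and the casualty would be growth. Re-dating a fixed UPGMA tree can more than double the rate, probably because cells in the wrong branches pull divisions earlier. Evidence is thin, so in fly cells treat this as a suspicion.

Take the second option. Use order-aware distances, multiply all branches by 28 over the root height, and fit a birth-death-sampling model with those times fixed. Estimate the sampling fraction, since the counted one can bias growth. Joint inference of topology and times is preferable, so try it on a small random subsample. For either net rate, r, check that exp(28r) comes near your count.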